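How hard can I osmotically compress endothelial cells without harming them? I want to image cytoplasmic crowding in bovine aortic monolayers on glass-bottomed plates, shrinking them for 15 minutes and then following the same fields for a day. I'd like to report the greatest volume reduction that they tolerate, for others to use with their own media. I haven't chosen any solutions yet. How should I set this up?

Notice that you intend to publish a property of the cells, although the measurement will also involve whatever you dissolve to draw their water out. When the means of applying a stress has effects of its own, the apparent threshold moves with the means, and one dose curve gives no sign of it.

Many people would choose sucrose to avoid ionic injury. However, it can damage attached endothelial cells more than NaCl does at the same nominal osmolality. Sugar alone could therefore have you report too little tolerance, while salt alone could give a figure that harms the cells of a reader who uses sugar. Viscous washes might strip cells, or salt entry might lessen shrinkage, but neither is established. Not every lab sees the same pattern, so measure it in yours.

Prepare both solutes in isotonic HEPES-buffered saline with calcium and magnesium, at 500 to 4000 mOsm/kg in steps of 500. Weigh per kilogram of water: 1500 mOsm/kg takes about 375 g of sucrose or 38 g of NaCl. Confirm by osmometry. Read resazurin, expose the two series together for 15 minutes, and read again after a day's recovery, normalising to washed isotonic wells. If the curves separate, recheck the osmolalities and look for bare glass. Report both curves, and do your imaging below the point where the worse one starts to drop.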